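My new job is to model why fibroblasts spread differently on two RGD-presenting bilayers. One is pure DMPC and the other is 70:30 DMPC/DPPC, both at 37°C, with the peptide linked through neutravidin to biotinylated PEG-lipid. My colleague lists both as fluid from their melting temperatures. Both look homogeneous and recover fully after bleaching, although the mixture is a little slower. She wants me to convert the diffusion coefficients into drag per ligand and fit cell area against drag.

Before fitting anything, I need to know what the slower diffusion means. Using drag = kT/D would treat each surface as a uniform liquid. But the mixture finishes melting near 31°C when bare, and neutravidin binding can apparently induce gel nanodomains several degrees above that. Anchors detouring around unresolved gel would give just what she sees: even fluorescence, complete recovery and slight slowing. Cells might then be responding to patches, which my fit would mislabel as a viscosity effect.

The deciding measurement is atomic force microscopy on the mixture at 37°C, both before and after coupling. I will request 3 µm fields of bare membrane, followed by an hour with her usual protein loading in the liquid cell and a second set of scans. A smooth bare membrane alone would not clear the surface that the cells touched. To distinguish domains from protein aggregates, I also want images of coated DMPC and a warming and cooling cycle to test reversibility.

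Next I need a diffusion series at 100, 90, 80, 70 and 60% DMPC, with pure DMPC as the fluid benchmark. All must share the same support, anchor fraction and temperature, with similar protein fluorescence. From short, uniform circular bleaches of labelled protein, I will calculate D = 0.224w²/t, using spot radius w and half-time t, and R = (final − postbleach)/(prebleach − postbleach).

Plotting these against composition will locate the plateau. If her mixture lies on it, with R near one and no new domains, a single-fluid model is reasonable. Consistently reduced D with R near one points to obstructed fluid, making my drag only an effective average. A fall in both means the fluid is losing connectivity.

Support for this effect is limited to one lipid pair and linker, and gel is an inference, so I cannot assume the outcome. I will tell her that the mixture is connected fluid that may hold nanodomains, and that a clean drag comparison needs surfaces verified as single-phase with protein attached.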